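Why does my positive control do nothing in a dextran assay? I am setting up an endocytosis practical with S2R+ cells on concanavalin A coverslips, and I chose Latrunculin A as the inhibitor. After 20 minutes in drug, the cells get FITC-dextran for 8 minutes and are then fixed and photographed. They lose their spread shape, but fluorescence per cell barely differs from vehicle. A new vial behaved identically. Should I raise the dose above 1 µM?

Keep the dose and shorten the labeling to 1 minute. Your control cells are discarding dextran while you feed it to them, and you can expect about 40% of a load to leave within 5 minutes. Latrunculin blocks much of that outflow too. The treated cells start out at less than half the control signal, then catch up because they retain what they swallow.

Stagger the coverslips so that each gets exactly 60 seconds in 1–2 mg/mL dextran. Weak signal calls for more dextran or better imaging, never extra time. Include 3-, 5- and 10-minute points, adjusting the pretreatment so that everything sees drug for 30 minutes altogether.

Then test outflow directly. Feed drug-free cells dextran for about 2 hours, rinse, move them into plain medium with latrunculin or vehicle, and fix at several times within 5 minutes. Add 30 mM ammonium chloride after fixation so that acidic endosomes do not dim the FITC.

Look for a treated-to-control ratio that starts low and climbs, together with slower emptying. The evidence behind these timings is limited, so confirm before class that your controls rise linearly around 1 minute.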